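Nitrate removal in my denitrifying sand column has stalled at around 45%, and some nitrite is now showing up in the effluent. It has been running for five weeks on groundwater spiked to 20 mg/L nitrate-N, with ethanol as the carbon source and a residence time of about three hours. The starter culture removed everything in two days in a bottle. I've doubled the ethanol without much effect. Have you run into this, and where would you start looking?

This is a familiar pattern, and my best bet is phosphate limitation, since extra ethanol didn't help. I'd check in this order:

1. Groundwater often lacks phosphorus. Add 0.5 mg/L phosphate-P and look for improvement within a week.
2. Contact time may be too short, especially if gas or biomass causes channelling. Run a salt tracer, and backwash gently if it emerges early. Otherwise, halve the flow.
3. Oxygen may be inhibiting the inlet zone. If the feed is aerated, sparge it with nitrogen before adding ethanol.

For a quick distinction, incubate column sand in anoxic feed overnight, with and without phosphate. Faster removal with phosphate implicates nutrients, while rapid removal in both implicates flow or oxygen. If both stall, adjust pH to about 7.5, add trace metals and reseed.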